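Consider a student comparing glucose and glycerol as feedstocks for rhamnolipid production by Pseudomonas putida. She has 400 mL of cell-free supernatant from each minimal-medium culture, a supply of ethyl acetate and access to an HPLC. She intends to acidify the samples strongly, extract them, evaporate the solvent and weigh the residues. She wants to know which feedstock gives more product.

She should aim for pH 3.0 and go no lower. Acid makes rhamnolipids favor ethyl acetate, but either too much or too little encourages an interphase, a probably protein-rich layer between the liquids that appears to trap product. The water can be almost emptied while only about half the rhamnolipid reaches the solvent, so her weights could mislead her.

1. Reserve some supernatant. Bring the rest to pH 3.0 with HCl, reversing any overshoot with NaOH before adding solvent.
2. Add one volume of ethyl acetate per five of supernatant. Shake at about 250 rpm for 30 minutes at room temperature.
3. Centrifuge, measure both phase volumes and collect the clear upper layer. Keep any interphase.
4. Assay the supernatant and both phases by HPLC. Concentration times volume gives the starting, aqueous and organic masses, S, A and O.

Recovery is O/S, and (S − A − O)/S estimates the trapped fraction.

The target rests on limited evidence. For a new strain or medium, extract triplicates at pH 2, 3, 4 and 5, and choose the best recovery and cleanest boundary.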